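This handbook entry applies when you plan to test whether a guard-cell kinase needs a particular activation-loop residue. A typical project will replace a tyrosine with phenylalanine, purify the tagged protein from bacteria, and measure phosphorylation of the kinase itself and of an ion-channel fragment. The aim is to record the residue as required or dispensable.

1. Prepare sequence-verified wild-type, mutant and kinase-dead proteins as both maltose-binding protein (MBP) and glutathione S-transferase (GST) fusions. One fusion can mislead: SnRK2.6 Y182F looks active with MBP and nearly dead with GST, while wild type works with both.
2. Run a brief equimolar time course on one gel, then repeat with new preparations. An apparent tag effect could come from the batch or the run.
3. For each tag, calculate (mutant − kinase-dead) / (wild type − kinase-dead) from linear rates, since plateaus hide defects. Keep kinase and channel labelling separate.
4. Report ratios that agree within batch variation. Record reproducible disagreement as construct-dependent and try tag cleavage, though folding differences can persist.
5. Treat a mutant with conflicting results as impaired meanwhile, because Y182F fails to correct rapid water loss in plants lacking SnRK2.6.
6. Express the mutant from its native promoter in null plants, beside wild type at comparable protein levels, to test biological function. Record the residue as dispensable only when the mutant rescues.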